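When does seeing something twice make it no more certain?

Conventional optical coherence tomography images the eye using one polarization of light. Collagen can shift that polarization, making sound tissue appear as a dark gap in slice after slice. Only imaging that records both polarizations fills it in. In general, a confirming observation helps only if it can escape whatever distorted the first.

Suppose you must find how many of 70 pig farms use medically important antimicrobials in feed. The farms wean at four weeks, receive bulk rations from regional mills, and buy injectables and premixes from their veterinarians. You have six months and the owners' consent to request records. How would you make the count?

The convenient choice, mill invoices backed by interviews, offers two views that may be blind in the same place.

| Eye scan | Farm survey |
|---|---|
| Light with altered polarization | Premix sold by a veterinarian |
| Dark gap in one slice | No drug on mill invoices |
| Same gap in the next | No drug mentioned at interview |
| Intact tissue called defective | User called a nonuser |
| Second polarization channel | Veterinary records |

The match is imperfect, because an owner can report what an invoice cannot. Pointed questions about outbreak treatments are therefore worth adding, although they may not close the gap.

Among dairy herds, matching invoices and interviews can miss around half the users, on slender evidence. In pigs an undercount is a possibility to test, so regard such a count as a floor. Request prescriptions and sales from every practice serving each farm. Pair each prescription with its mill delivery or veterinary sale, list unfilled ones separately, and count every farm with a purchase or reported use.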